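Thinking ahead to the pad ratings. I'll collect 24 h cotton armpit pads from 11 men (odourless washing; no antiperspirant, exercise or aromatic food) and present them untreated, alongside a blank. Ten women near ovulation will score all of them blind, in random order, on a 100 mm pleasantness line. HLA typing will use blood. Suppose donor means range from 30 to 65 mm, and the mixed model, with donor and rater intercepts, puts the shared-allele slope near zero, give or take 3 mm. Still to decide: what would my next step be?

Untreated pads will differ in odour strength, which could explain much of the 35 mm spread between donors. However, every woman rates every man, and the donor intercepts account for a man smelling generally stronger or worse. The HLA slope mainly asks whether the same man is rated differently by women sharing more alleles with him, so equalising intensity is unlikely to change it.

My next step is to write this up as clear donor differences with no detectable effect of allele sharing. I'll report the interval of about ±3 mm per shared allele and the range of sharing observed, noting that smaller effects remain possible with this panel.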